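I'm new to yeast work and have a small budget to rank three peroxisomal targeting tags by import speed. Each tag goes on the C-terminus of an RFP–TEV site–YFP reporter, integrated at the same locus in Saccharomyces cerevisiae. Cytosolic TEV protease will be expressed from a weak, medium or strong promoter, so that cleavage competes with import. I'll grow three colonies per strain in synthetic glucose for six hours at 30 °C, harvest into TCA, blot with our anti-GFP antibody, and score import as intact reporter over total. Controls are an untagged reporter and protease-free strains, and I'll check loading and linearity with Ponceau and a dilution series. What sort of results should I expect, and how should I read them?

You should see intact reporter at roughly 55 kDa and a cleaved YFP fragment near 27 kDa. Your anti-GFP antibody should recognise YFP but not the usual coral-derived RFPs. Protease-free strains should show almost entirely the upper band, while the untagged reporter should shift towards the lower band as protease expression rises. The tagged strains are harder to predict, because a band records whether cutting happened, while you need to know whether it happened before import. What guarantees that those are the same? The protease lacks a targeting tag, but peroxisomes import proteins without unfolding them and can carry binding partners along. Some TEV might enter on its substrate and go on cutting inside. I cannot say how much, but it could shrink the differences between your tags, and neither quick quenching nor a promoter series would exclude it. Similar bands would not establish similar speeds.

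I would rank by microscopy, because RFP remains in whichever compartment it occupied when cut. Use YFP to mark peroxisomes in live cells, keep confocal settings identical, and calculate the background-corrected ratio of peroxisomal to cytosolic RFP for each colony. Compare tags under the same promoter, choosing one where both signals are measurable, and read the highest ratio as the fastest import. Confirm that protease-free cells show puncta and untagged cells do not.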